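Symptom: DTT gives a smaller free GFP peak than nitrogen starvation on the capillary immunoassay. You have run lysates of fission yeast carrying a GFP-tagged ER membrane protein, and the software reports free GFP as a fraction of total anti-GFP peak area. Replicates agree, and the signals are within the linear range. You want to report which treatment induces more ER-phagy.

Possible cause: The free GFP peak appears only after vacuolar proteases cut the reporter, and DTT can inhibit them. Delivered but intact protein joins the full-length peak, which can make the stronger inducer look weaker.

Remedy: Measure steps that precede digestion.

1. Prepare untreated, 10 mM DTT and nitrogen-free cultures of fusion-defective *fsc1Δ* cells. Harvest together at 12 hours.
2. By thin-section electron microscopy, count autophagosomes enclosing a membrane ring in more than 50 cells per condition. Report these double rings per cell.
3. In fusion-competent cells with a vacuole marker, divide background-corrected vacuolar GFP by whole-cell GFP and subtract the untreated value. This estimate is unvalidated and sensitive to pH.

Interpretation: Rank by rings and delivery, and list peak ratios separately as processing. More rings with less free GFP suggests impaired degradation. Evidence for such reversals is thin, so DTT may not lead in your conditions.

If you move to budding yeast, rank by imaged delivery alone, because DTT sends ER into its vacuole without autophagosomes.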